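How much of a measurement belongs to the thing it is named after? Physiologists may call phosphate flow across the gut passive, although carrier proteins, even working at their limit, can move as much as diffusion does. Passive permeability then comes out too high.

Genome researchers may call every sequence that fails to match a mammalian host bacterial. Repetitive host DNA lands in that pile too, inflating the apparent amount of bacterial data. Both totals shelter an uncounted contributor.

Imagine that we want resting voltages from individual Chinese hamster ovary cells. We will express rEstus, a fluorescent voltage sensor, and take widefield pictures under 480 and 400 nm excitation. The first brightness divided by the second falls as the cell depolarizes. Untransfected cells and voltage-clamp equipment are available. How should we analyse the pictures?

A cell's brightness is a total as well, and internal sensor could pad it as carriers pad the flow or repeats the sequence count. In human HEK293T cells, voltage-insensitive compartments, probably acidic, can look dark at 480 nm yet shine at 400 nm. Whole cells consequently read variably too depolarized. In hamster cells this remains a suspicion.

Check by inspecting both images and seeing whether including more interior lowers the ratio. Subtracting untransfected cells cannot remove light from sensor they lack. For the measurement itself, outline a thin membrane band at 480 nm, omit parts touching internal spots, and use those same pixels at both wavelengths, including in the clamped cells used for calibration.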